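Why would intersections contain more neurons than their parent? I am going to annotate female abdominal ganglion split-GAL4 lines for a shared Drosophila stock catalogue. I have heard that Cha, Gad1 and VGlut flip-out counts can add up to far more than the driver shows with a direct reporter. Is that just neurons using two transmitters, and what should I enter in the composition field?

The excess does occur, reaching close to twofold in one line at least, but its cause has not been settled. Most likely an intersection labels neurons beyond the counted parent pattern. Cha is the leading suspect, as it can match the parent count by itself.

Counting the same neurons twice looks less likely. In that line, most Gad1 intersection cells stain for GABA, whereas Cha intersection cells show no detectable staining. This does not reveal which intersection has the extra cells. Nor need those cells lie outside the true driver pattern, since the parent might be undercounted.

Give each stock four count fields, covering the parent and the three intersections, each with its spread and number of females. Flag entries whose intersections sum to clearly more than the parent. Obtain all three, because Gad1 alone can look like a perfectly ordinary subset.

Where users need a fraction, stain around six parent ganglia for reporter, GABA and nuclei, image them alike, and count blind. Enter double-positive cells over all reporter cells as the GABA-positive fraction. For the other stocks, publish the counts and leave the composition field empty.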